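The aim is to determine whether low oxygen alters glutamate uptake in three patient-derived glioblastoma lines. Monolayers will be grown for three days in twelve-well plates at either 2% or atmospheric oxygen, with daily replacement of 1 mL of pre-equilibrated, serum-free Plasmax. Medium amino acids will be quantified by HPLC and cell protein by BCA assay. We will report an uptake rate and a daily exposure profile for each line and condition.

The primary comparison will rest on the decline immediately after feeding. Established cultures of this type can remove the medium's approximately 100 µM glutamate within about 3 hours, leaving it near zero for the other 21. A next-day sample could therefore show equal consumption at both oxygen levels despite very different rates. Rapid clearance is not a consistent finding across laboratories, so the time course will also test whether it occurs here.

1. Medium will be collected from parallel wells at 0, 0.5, 1, 2, 3, 6 and 24 hours after the final feed, at the stated volume and our usual density. Cell-free wells will be sampled at each oxygen level.

2. Any interval ending at the assay floor will yield only a lower bound on uptake. Matching totals from exhausted wells will not count as evidence that oxygen has no effect.

3. Concentration will be regressed on time over the early, approximately linear segment, after correction for cell-free changes. Points on the plateau will be excluded because they flatten the slope. The rate will be calculated as uptake (nmol/hour/mg) = fall (µM/hour) × volume (mL) ÷ protein (mg), and compared between oxygen levels within each line.

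4. Time to depletion will be estimated as the initial concentration divided by the fitted hourly fall. It will be reported with density and volume, since it scales roughly with medium per cell.

5. A fit will be accepted only if several points lie well above the detection limit and omitting the final one leaves the slope almost unchanged. Otherwise, both conditions will be repeated with earlier collections or a larger volume.

Exposure profiles will follow the measured time points and state the hours spent at the assay floor. Glutamine will be quantified in the same samples, and net release will be interpreted as consistent with conversion of some glutamate, without proving it.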